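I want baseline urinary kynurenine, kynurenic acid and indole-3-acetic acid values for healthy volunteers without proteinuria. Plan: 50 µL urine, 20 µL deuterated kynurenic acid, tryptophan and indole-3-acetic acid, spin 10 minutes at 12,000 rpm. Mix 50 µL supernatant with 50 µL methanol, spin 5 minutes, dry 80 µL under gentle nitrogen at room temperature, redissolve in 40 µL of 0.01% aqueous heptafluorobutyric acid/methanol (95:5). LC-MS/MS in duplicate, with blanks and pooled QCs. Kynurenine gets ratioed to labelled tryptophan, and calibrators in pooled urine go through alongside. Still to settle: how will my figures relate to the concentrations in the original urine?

I'll track the volumes first. The dried portion represents 50 × 50/70 × 80/100, or about 29 µL of urine. Redissolved in 40 µL, that is 0.71 times the original concentration, but identically processed calibrators cancel this factor.

Could I lose much along the way? Normal urine supplies only a few micrograms of protein per aliquot, roughly 0.05 nmol, against around a nanomole of these metabolites, and methanol disrupts binding anyway. None is appreciably volatile under room-temperature nitrogen. Kynurenic acid is the least soluble, but I am redissolving only roughly 0.1 µg, a few micrograms per millilitre. The acid supplies about 30 nmol against several hundred nanomoles of urinary phosphate, so it won't acidify the extract enough to drive precipitation. Losses would also have to differ between analyte and standard, and between samples and calibrators, to matter.

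Kynurenine has the weaker correction, because labelled tryptophan elutes separately and may experience different ion suppression. Pooled-urine calibration absorbs the average difference, leaving individual errors of perhaps 10–20% as a rough estimate, more in unusually concentrated urine. That is modest beside the severalfold variation between people.

The pool also contains these metabolites already, so I need to count its endogenous content, obtained from the standard-addition intercept, when assigning calibrator values.

My figures should then approximate the original urine concentrations directly, with no further dilution or recovery correction and no systematic underestimate. Kynurenic acid and indole-3-acetic acid should be the most accurate, with somewhat more scatter for kynurenine.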